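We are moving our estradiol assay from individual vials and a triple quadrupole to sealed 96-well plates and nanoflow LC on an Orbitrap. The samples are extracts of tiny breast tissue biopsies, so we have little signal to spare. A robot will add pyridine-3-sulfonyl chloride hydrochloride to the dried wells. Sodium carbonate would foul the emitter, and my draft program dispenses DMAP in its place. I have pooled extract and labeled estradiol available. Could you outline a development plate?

Change the base reservoir to quinuclidine free base in acetonitrile. Yield is decided in the well, so the choice matters just as much on an Orbitrap. Quinuclidine should give about what carbonate gives. With your reagent, DMAP is likely to give less than half as much, raising the quantification limit two- to threefold at constant noise. The penalty with dansyl chloride is nearer a third. DMAP does promote the reaction with the activated aryl fluoride MPDNP-F, which is why bases must be selected reagent by reagent.

1. Dispense equal portions of spiked pooled extract into replicate wells and dry them.
2. Add the sulfonyl chloride and quinuclidine. Allow enough base for the HCl released, plus one extra equivalent because your reagent is a hydrochloride.
3. Seal the plate and heat it at 60 °C for 15 minutes. This starting point comes from dansylation and needs confirming for your reagent.
4. Vary base concentration across columns and heating time across plates. Pick a setting where the product signal has stopped rising.
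5. Prepare carbonate wells with the same amount of estradiol, since even a poor reaction can plateau. Protect the emitter by putting both sets through identical desalting.
6. Compute 100 × (product area with quinuclidine)/(product area with carbonate), and look for about 100%. Export raw extracted-ion areas, because normalizing to co-derivatized labeled estradiol cancels the loss you are looking for.
7. Infuse preformed derivative after the column while injecting a reaction blank. A dip at the derivative's retention time indicates ion suppression, which can be mistaken for low conversion.
8. Route early-eluting base to waste, and establish the quantification limit in tissue extract.

Keep the carbonate wells even if space is tight, because this base ranking has not been widely confirmed. Equaling carbonate also does not prove that the reaction is complete. Measure leftover estradiol if you need to know that, and benchmark any additional analyte separately.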